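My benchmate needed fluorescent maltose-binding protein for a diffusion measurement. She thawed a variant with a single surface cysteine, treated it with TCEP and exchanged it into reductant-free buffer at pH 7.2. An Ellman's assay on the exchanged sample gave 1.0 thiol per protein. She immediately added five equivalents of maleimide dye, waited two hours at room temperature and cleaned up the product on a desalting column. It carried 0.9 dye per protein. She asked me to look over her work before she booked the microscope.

Most people would reach for TCEP, add the dye and take the labeling ratio at face value, just as she did. In reviewing that routine, I ask whether the cysteine was really available when the maleimide arrived.

Sometimes it is not. Surface cysteines can join two molecules together during storage, and some of these dimers withstand TCEP while yielding to roughly 10 mM DTT. Anyone who compensates by labeling overnight risks decorating lysines and getting a convincing but wrongly labeled probe. Where the state of the thiol is unknown, I would ask for a nonreducing gel first and a peptide map of the product.

Her Ellman's result settles the matter. Cysteines tied up in disulfides do not react in that assay, and she found a full thiol per protein after removing the reductant. Either TCEP worked or there was nothing to reduce. Her brief reaction then strongly favored that thiol over amines, and 0.9 dye per protein is the expected outcome. I see no reason to repeat anything with DTT. She should book the microscope.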